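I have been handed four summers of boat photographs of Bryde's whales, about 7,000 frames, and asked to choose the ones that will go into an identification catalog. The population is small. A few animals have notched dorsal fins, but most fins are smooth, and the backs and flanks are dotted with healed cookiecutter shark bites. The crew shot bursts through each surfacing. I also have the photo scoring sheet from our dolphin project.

What will actually tell these whales apart? Mostly the bites. Those are depressions, and they can show better obliquely, probably through shading. The dolphin sheet demands a complete, broadside fin, so it would throw away useful scar views.

I will keep anything with readable detail, however angled, distant, or cropped, plus clear views of unmarked animals. After sorting by surfacing and individual, I will pick the best frame for each body region, side, and angle.

My body grade will be focus (1 excellent, 4 moderate, 9 poor) plus contrast (1 ideal, 3 reasonable, 9 poor), with 2–4 excellent, 5–7 good, 10 fair, and 12 or more poor. Only a separate fin grade will add angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed). A flawless oblique frame scores a poor 12 there, so that grade must never remove scar photographs.

I will log view, mark type, location, and scar count, and have a colleague confirm each match, requiring several marks, one conspicuous, for smooth-finned whales. The oblique benefit is unmeasured, so I will match one summer with and without those frames.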